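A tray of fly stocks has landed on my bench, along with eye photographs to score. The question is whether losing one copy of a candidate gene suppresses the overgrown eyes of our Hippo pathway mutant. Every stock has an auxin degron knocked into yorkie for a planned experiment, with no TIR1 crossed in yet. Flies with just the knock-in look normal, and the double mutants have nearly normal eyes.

Yorkie drives this overgrowth, so I cannot credit the candidate yet. Even without TIR1, a degron might leave as little as a tenth of the protein, or it might do nothing. Normal eyes could tolerate a loss that stops mutant eyes overgrowing, which means the shared tag would not cancel out. I will blot age-matched tagged and untagged discs with anti-Yorkie, then score single and double mutants in both backgrounds. If the tag alone shrinks mutant eyes, it is a suppressor. The candidate earns its own credit if it shrinks them with Yorkie untagged.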